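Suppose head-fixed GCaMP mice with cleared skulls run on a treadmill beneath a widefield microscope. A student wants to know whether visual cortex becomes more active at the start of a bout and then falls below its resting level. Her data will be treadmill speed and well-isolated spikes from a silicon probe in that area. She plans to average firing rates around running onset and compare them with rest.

**1. When does a rise and fall at running onset mislead?**

It misleads when widefield fluorescence is read as pure calcium. Through cleared skull, even calcium-insensitive GFP brightens quickly and then slowly dims, so such measurements need matched GFP-only mice.

**2. Does that apply to her data?**

No. Although her mice express GCaMP, she is counting electrically recorded spikes, which do not depend on how bright the cortex looks.

**3. How should she proceed?**

She should compare onset-aligned firing with rest as planned, without a GFP group, and read a reliable rise or fall as a change in firing.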